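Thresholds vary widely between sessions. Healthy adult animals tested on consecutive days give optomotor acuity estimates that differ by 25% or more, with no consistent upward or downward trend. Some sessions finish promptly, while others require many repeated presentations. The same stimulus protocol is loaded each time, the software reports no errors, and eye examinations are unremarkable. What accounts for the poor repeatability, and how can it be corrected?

The likeliest cause is variation in behavioral state. Restless, stressed or drowsy animals fail to track gratings they can see, and the staircase treats those misses as the visual limit. That would explain both the scatter and the prolonged sessions. Test at the same time of day with one handler, allowing 30 minutes in the room and five on the platform. Present stimuli only when the animal is still and alert, and give it a home cage break after about 15 minutes. Clean the platform between animals and avoid cage change days.

Inconsistent scoring comes next, because responses near threshold are tiny. Human observers need a shared criterion and should be blind to spatial frequency and direction. With automated scoring, check that the tracker follows the head reliably, since position errors also alter the spatial frequency the animal sees. Fix the stopping rule, for example two positive responses to accept a level and three valid misses to reject it.

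Lighting is the third candidate, as loading the same protocol does not guarantee the same luminance or adaptation. Warm up the monitors for 30 minutes, disable automatic brightness, keep room lighting constant and check the screens with a photometer.

To separate these quickly, plot existing thresholds against presentation count and date. Low values in long sessions suggest behavior, especially if video shows walking or grooming during misses. A whole cohort shifting together suggests lighting, room disturbance or the operator. If blind rescoring changes many of the trial decisions, scoring is responsible.

If your rig recenters a virtual cylinder on a mouse's head, it may itself cause restlessness. Fast shifts can startle like a looming object, and each reaction moves the cylinder again. If head jerks and shifts alternate in your recordings, average the cylinder's center over roughly 0.7 seconds, leaving rotation and scoring unfiltered. Lengthen that window with live mice until the bouts stop, then keep it fixed.

After two familiarization sessions, retest about six animals on three days. Agreement within roughly 10% is a reasonable target, with healthy C57BL/6 mice usually near 0.4 cycles/degree. If scatter persists, replace the staircase with six or seven fixed spatial frequencies, each shown about ten times in random order across short sessions, and fit a response curve, which is much less sensitive to occasional lapses.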